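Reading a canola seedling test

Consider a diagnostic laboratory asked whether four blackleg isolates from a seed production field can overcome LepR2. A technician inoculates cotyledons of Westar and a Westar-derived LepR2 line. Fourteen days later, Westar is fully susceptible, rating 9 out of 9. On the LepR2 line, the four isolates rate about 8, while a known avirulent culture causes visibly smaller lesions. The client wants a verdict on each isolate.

These ratings cannot yet supply one. A lesion reflects the plant's whole genetic background, and a weak background can make avirulent isolates look virulent. Isolates are affected unequally, so one restrained control does not exclude the problem.

The laboratory should report all four as undetermined and repeat the test with LepR2 in a strong background, such as Topas, validated with several avirulent cultures and a virulent one. Provided the parent lacking the gene exceeds 8, ratings of roughly 2–5 indicate avirulence, whereas ratings close to the parent's indicate virulence.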